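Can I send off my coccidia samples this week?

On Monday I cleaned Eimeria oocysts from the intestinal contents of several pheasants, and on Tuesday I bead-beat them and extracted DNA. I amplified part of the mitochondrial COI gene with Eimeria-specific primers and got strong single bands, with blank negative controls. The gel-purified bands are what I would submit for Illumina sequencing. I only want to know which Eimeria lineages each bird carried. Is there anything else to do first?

Yes, you can send them. Fresh oocysts cause trouble in shotgun sequencing, where leftover host and bacterial DNA can take nearly every read. That is when about five weeks in dichromate at room temperature is worth considering. You are submitting purified amplicons, so your primers have already selected the parasite target, and background gut DNA will not compete meaningfully for reads. Quantify the products, index them and pool them with your negative controls. Afterwards, trim the primers, denoise, remove chimeras and compare the sequences with Eimeria references.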